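When does a piece fail to speak for the whole? Plasma antibodies that recognise a sugar site on HIV often escape capture by a single envelope subunit, and so get assigned to other sites. They may prefer the three-part envelope, or the subunit may carry different sugars.

Cell biologists risk a similar error with Bcl-xL. The complete protein restrains a calcium channel, while a conveniently soluble version can appear inert. Its deleted membrane anchor possibly orients it or touches the channel. Either way, testing a reduced version leads to a real partnership being denied.

**Worked case.**

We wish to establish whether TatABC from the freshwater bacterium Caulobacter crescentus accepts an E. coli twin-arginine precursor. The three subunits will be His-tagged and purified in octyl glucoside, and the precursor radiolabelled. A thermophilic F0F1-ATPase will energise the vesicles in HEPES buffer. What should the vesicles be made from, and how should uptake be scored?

Three purified subunits may be a complete protein complex and still be only a piece of the transport system. Whatever the native membrane contributes is absent, like the rest of the envelope or the deleted anchor. A blank result could then be misread as incompatibility between species.

Analogy cannot name the missing contributor, but for E. coli it is known. TatABC, phospholipids and F0F1 are insufficient without the glycolipid MPIase, and crude extract does not supply enough. The requirement is untested in Caulobacter, so build vesicles both ways.

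Reconstitute the proteins into E. coli polar lipids using Bio-Beads. Through three cycles of freezing, thawing and sonication, fuse one portion with liposomes that bring MPIase and dioleoylglycerol to about 5% each of final phospholipid. Give another only dioleoylglycerol, and run supplemented E. coli TatABC as a positive control. Incubate with precursor and ATP, then digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C. Score protected precursor against input, without requiring signal cleavage.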